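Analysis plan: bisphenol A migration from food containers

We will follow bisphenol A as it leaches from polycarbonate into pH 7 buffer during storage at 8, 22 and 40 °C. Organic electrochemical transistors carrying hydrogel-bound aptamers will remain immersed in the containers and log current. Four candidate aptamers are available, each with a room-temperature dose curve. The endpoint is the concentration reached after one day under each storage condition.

Screen all four aptamers at every storage temperature, and give each condition its own signed calibration. Bisphenol A is essentially uncharged at pH 7, so its signal depends on binding making the DNA layer thinner or thicker. Temperature changes how the empty aptamer folds. Equal concentrations could therefore lower the current in one container, leave it unchanged in another and raise it in a third. A shared curve would pass this off as a difference in leaching, even with separate baselines.

At each temperature, we will stabilize devices in the storage buffer and add ascending standards, waiting about 15 minutes per addition. Runs will be in triplicate and include a nonbinding strand. For each device, output change S will be fitted against concentration c as S = Smax·c/(K + c), with Smax free to take either sign.

Each condition will use an aptamer that responds reproducibly there. Unsaturated readings will be converted by c = K·S/(Smax − S). An unresponsive sensor will never be scored as zero migration.

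Evidence for reversal is limited to cortisol aptamers on one platform, so these titrations will determine whether ours behave similarly.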